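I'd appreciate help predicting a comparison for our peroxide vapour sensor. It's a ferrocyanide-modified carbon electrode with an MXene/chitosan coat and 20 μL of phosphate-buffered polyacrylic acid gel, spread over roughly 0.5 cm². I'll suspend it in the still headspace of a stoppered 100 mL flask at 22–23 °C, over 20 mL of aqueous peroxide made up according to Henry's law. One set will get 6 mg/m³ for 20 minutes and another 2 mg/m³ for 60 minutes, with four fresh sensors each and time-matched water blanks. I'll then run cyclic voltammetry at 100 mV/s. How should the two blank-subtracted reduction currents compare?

The reduction current reflects ferricyanide accumulated during exposure. Without peroxide, slow air oxidation would still give some current, but the time-matched water blanks account for this and for changes in gel hydration.

One concern is that the gel might equilibrate with the vapour and report concentration instead of dose. Peroxide is so soluble, however, that 20 μL has the capacity of tens of litres of air. Diffusion through still air clears only roughly a litre per hour, so the gel remains a sink throughout.

The headspace itself holds little peroxide, but the solution is a vast reservoir and re-establishes the diffusion gradient within a minute or two. Any local depletion lowers both fluxes by about the same proportion. Each gel should collect roughly tens of nanomoles. Incomplete reaction could favour the longer exposure, but diffusion through the 0.4 mm layer takes only minutes, so a large difference would require conversion to lag by tens of minutes.

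Both exposures deliver 120 mg·min/m³, so the blank-subtracted currents should be approximately equal, perhaps slightly higher after 60 minutes. Keep the sensor height and the delay before scanning the same.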